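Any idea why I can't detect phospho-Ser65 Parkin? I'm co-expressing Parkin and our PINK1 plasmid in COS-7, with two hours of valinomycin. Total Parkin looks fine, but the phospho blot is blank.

I'd suspect detection first, because often only a small fraction of overexpressed Parkin is phosphorylated, and the phosphate is easily lost. The quickest check is to probe the same lysates for phospho-Ser65 ubiquitin and PINK1. A clear rise in phospho-ubiquitin means the drug and kinase are working.

If it rises, make fresh samples in hot SDS buffer, or cold lysis buffer containing phosphatase inhibitors and 10 mM N-ethylmaleimide. Load 30 to 40 µg, block with 5% BSA in TBST and incubate the primary overnight. Image the whole lane, since active Parkin ubiquitinates itself and can smear upwards or be degraded. Catalytically inactive C431S or C431F Parkin reduces that loss, though it also weakens recruitment. Check too that your Parkin retains the N-terminal ubiquitin-like domain containing Ser65. If the blot stays blank, immunoprecipitate Parkin from 0.5 to 1 mg of lysate, or bypass the phospho antibody with a Phos-tag gel probed for total Parkin, using EDTA-free samples.

If phospho-ubiquitin is absent and full-length PINK1, at about 63 kDa before any tag, hasn't accumulated, suspect the treatment or PINK1 expression. Two hours should be enough, so try fresh valinomycin at 1 µM, confirm depolarization with TMRE and run 10 µM CCCP alongside.

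If PINK1 accumulates without any phospho-ubiquitin, look at the plasmid. Sequence the whole insert and make sure it is full-length wild type without an N-terminal tag, which can disrupt mitochondrial targeting. Untagged or C-terminally tagged human PINK1 is the safest replacement.

Next time, collect at 0, 30, 60 and 120 minutes, with S65A Parkin as a specificity control. Put a known positive on the same gel, ideally Parkin phosphorylated in vitro, or otherwise lysate from Parkin-transfected HEK293 cells given CCCP for three hours. If that is blank too, change the antibody before changing anything else.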